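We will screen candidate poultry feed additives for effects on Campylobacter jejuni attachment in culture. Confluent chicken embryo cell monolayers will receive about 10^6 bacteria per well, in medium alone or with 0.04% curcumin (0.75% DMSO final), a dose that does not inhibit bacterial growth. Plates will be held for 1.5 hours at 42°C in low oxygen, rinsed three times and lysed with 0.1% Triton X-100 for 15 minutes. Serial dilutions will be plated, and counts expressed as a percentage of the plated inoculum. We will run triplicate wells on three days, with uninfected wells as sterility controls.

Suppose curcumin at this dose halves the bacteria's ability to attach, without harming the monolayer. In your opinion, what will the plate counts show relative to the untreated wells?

Let's follow the bacteria from well to plate. We add about a million, a small fraction attach, and the rinses remove most of the rest. Ninety minutes allows little growth, and attachment at this inoculum should be well short of saturation. Triton then releases both surface-bound and internalised bacteria, but since invasion follows attachment and is usually the smaller share, the total should track attachment.

Could we lose treated bacteria after they attach? Curcumin at 0.04% is about 1.1 mM, far above its water solubility, so some will stay with the monolayer and dissolve in the Triton. It is also a photosensitiser, and a growth test doesn't reproduce detergent, air and light together. To turn a twofold reduction into a fourfold one, though, that step would have to kill an extra half of the bacteria. Fifteen minutes of room lighting supplies very roughly a few hundredths of a joule of blue light per square centimetre, whereas photodynamic killing usually takes joules. C. jejuni also generally tolerates brief exposure to 0.1% Triton, and these bacteria grow in the full curcumin dose. Extra killing is possible, but I wouldn't expect it to dominate. We can check by spiking bacteria into lysates of treated and untreated uninfected wells.

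We also have DMSO in the treated wells only. At 0.75% for 90 minutes it is usually tolerated by both partners, and it is unlikely to shift attachment anywhere near twofold. A matched solvent well would let us assign the effect to curcumin formally.

So, with the monolayer unharmed as we've supposed, we should see about half as many colonies from the curcumin wells, a drop of roughly 0.3 log. If untreated wells returned 2% of the inoculum, for example, treated wells would return about 1%, or 10,000 bacteria instead of 20,000.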